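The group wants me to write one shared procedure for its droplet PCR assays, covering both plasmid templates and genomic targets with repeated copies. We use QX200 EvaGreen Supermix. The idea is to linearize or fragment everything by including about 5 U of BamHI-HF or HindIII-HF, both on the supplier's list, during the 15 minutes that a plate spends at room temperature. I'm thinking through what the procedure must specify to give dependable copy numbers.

Neither default will do. Used that way, both enzymes leave plasmids supercoiled and genomic DNA nearly whole, and I'd expect repeats to be undercounted when they ride in one droplet. Perhaps the mix's salts suit these enzymes poorly in the cool, or perhaps an additive slows them.

ScaI-HF does cut both kinds of template in that setting. Each user will have to confirm that it cuts where needed and avoids their amplicons. I shouldn't promise too much for plasmids, as some remain circular and low counts may stay low despite better cutting.

The essential requirement is a gel for every new combination of enzyme, mix, time and temperature, whatever the supplier lists. I'll specify about 140 ng of DNA in 22 µL of 1× mix, handled just like a real reaction, flanked by a no-enzyme lane and a digest in the enzyme's own buffer. A single-site plasmid should move to its linear size, and genomic DNA should smear. Anything resembling the no-enzyme lane means another enzyme and another gel.

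I'll make 5.5 U of ScaI-HF per 22 µL the default, and release the procedure after checking it by gel and by ddPCR with blanks and a fresh standard.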